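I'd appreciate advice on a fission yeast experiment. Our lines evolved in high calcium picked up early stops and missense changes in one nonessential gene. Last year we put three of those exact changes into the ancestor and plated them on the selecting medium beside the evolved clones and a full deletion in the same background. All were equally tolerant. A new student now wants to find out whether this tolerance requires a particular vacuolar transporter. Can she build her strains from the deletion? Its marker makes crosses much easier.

Yes, use the deletion. The time to worry is when complete loss has merely been inferred from stops or frameshifts, since a deletion can then behave quite differently under selection. You have already seen it match the rebuilt alleles in the same background on the selecting medium, so it is a reasonable stand-in.

Have her delete the transporter in the ancestral background with a different marker, cross the two strains and dissect tetrads. She should recover wild type, both single mutants and the double mutant, confirm them by PCR, and keep independent isolates of each.

Next, she should spot tenfold dilutions of all four genotypes on your original calcium medium and on unstressed medium. The key comparison is between the double mutant and the transporter mutant. If deleting your gene still improves growth, at least some tolerance is independent of the transporter. If the advantage disappears, that supports a requirement for it. Should neither strain grow at all, add lower calcium concentrations before interpreting the result. The unstressed plate will reveal any general sickness.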